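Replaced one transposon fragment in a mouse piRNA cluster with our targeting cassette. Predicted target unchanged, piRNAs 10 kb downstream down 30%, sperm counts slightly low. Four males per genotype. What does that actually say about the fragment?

Very little so far. It suggests the fragment isn't required to control that target's level in the material you assayed. The other changes can't be assigned to it, because you both removed the fragment and added a cassette.

My first suspect for the downstream drop is the cassette. Cluster precursors are long transcripts, and an inserted promoter, splice site or polyadenylation signal can reduce everything beyond it. Plot uniquely mapping piRNAs along the cluster, normalized to other clusters of the same class. A step down at the insertion suggests interference, while a fall across pachytene clusters relative to miRNAs suggests altered cell composition.

Slightly low sperm counts in four males could easily be noise. Use roughly 10 to 15 per genotype with age-matched littermate controls, more for a difference under 20 percent, and take testis weights and histology too.

The unchanged target could reflect redundant piRNAs from related copies, or dilution in whole testis. Check whether matching piRNAs actually disappeared, then measure the target in sorted germ cells at the relevant stage.

The deciding experiment is a cassette-free allele. Excise it if it has loxP or FRT flanks, or make a clean CRISPR deletion. If the effects vanish, they came from the cassette. If they persist, a neutral replacement of equal length will separate the fragment's sequence from spacing.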